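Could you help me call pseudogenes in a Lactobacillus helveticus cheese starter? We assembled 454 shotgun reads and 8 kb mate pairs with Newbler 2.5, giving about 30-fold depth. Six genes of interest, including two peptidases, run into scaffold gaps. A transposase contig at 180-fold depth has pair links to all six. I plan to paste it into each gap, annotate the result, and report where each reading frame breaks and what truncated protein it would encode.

Your predicted proteins depend on the exact junctions, so build those first. Newbler contigs can overlap by hundreds of bases, which pasting would duplicate. Your transposase contig also represents about six copies, and its tips may contain flanking DNA from just one. Pasted elsewhere, that DNA could give you false residues and misplaced stop codons.

Search the gap-facing 1,000 bases of each flank against all contigs with BLASTN, on both strands. Start with identity above 95% and an E-value below 1e-10, judged on the aligned segment alone. Keep correctly oriented hits extending into the gap even if the transposase contig's tip fails to align, since requiring complete agreement could discard most true joins. Inspect each such tip. A match to another gap's flank supports its origin there.

At each gene, cut off the disagreeing tip, retain the gene's own sequence, and merge with the overlap counted once. Check the added length against the mate-pair estimate, remap the reads, and polish the element using pairs anchored in unique DNA. Then translate across the corrected junctions.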